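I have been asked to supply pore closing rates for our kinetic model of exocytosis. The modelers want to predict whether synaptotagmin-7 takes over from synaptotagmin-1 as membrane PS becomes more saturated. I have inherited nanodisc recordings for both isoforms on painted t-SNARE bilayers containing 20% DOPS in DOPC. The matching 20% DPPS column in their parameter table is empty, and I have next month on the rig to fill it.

Those rates will only mean something if DPPS reaches the bilayer. It barely dissolves in decane, so a painted membrane could seal while short of DPPS, and I would hand over rates for the wrong composition. I cannot rely on warming or chloroform premixing. Borrowing the DOPS values would erase the packing difference being modeled. I need to hydrate the lipid first and bring in decane last.

1. I will suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL of pure water, giving 30 mM.
2. I will combine 5 µL with 1 µL of t-SNARE liposomes, at about 400 µM lipid and 400 nM protein.
3. That drop goes over the aperture, and the cup lies horizontally in a vacuum desiccator for 60 minutes.
4. Once it is dry, I will mount it immediately and fill the interior with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Pressing firmly on the cup's top will push buffer through the lipid plug.
6. I will fill cis with 25 mM HEPES, 100 mM KCl, then reseal using a brush carrying only decane.
7. After capacitance shows thinning, I will exchange the cis buffer and require a quiet baseline before adding nanodiscs. If multiple pores appear, I will reduce the t-SNARE.

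The inherited DOPS recordings need repeating this way, or the model will treat a preparation difference as a lipid effect.

Before fitting dwell times, I will test with 0.5 mM free calcium. Synaptotagmin-1 pores should grow and stabilize in DOPS but not DPPS, while synaptotagmin-7 openings should still lengthen roughly tenfold in DPPS. That check is indirect and rests on limited evidence, so I will label the composition as nominal and tell the modelers that the membranes contain decane.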